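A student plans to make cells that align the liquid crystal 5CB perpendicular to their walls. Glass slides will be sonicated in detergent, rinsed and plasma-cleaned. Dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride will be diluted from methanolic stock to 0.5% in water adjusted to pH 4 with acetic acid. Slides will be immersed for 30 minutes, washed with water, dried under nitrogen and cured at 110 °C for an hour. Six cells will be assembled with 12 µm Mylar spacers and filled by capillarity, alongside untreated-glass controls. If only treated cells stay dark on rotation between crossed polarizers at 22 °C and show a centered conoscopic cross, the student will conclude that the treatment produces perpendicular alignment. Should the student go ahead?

Several things besides the silane could make 5CB stand upright, and detergent is the first I think of, since surfactant films can do exactly that. Rinsing followed by plasma cleaning should remove it, though, leaving hydrophilic glass that normally favours alignment along the surface. Anything leaching from the Mylar would also reach the untreated cells, and the spacers' own birefringence is confined to the edges.

Acetic acid promotes hydrolysis of the methoxy groups, but it also reduces the negative charge on the glass that attracts this cationic silane. At pH 4 I would still expect adequate adsorption over 30 minutes, with the benefit of slow self-condensation in the bath. The water wash removes loose silane that might otherwise dissolve into the 5CB. Curing at 110 °C drives off residual methanol, water and acid and bonds the layer, with little risk of degrading it. Remaining chloride could matter for electrical switching, but none is planned.

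Capillary filling can leave molecules aligned with the flow, although strong perpendicular anchoring across 12 µm should restore order within roughly seconds. Any persistent flow marks would look bright, so they would not give a false success.

Temperature deserves a look because 22 °C is slightly below the melting point of 5CB, roughly 24 °C. Once melted for filling, however, it readily remains a supercooled nematic, and crystals would be obvious. Warming by the lamp above about 35 °C would make it isotropic and dark at every rotation, as an unfilled gap would be. Neither gives a true uniaxial interference figure, so the centered cross, alongside bright controls under the same optics, answers that concern.

The student should go ahead as planned. I am confident that darkness on rotation together with a centered cross, seen only in treated cells, would show perpendicular alignment produced by the treatment, with little risk of another explanation.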